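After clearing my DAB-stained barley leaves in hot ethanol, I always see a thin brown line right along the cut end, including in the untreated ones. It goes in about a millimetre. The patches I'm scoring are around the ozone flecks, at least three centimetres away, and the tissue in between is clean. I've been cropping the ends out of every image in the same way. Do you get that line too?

That line is normal in DAB-stained leaves. Cutting triggers a local burst of hydrogen peroxide, and the damaged cells give DAB easy access to peroxidases, so the edge browns whether or not the leaf was treated.

With the line only a millimetre deep and three centimetres of clean tissue before the flecks, there's no reason to think it affects your scores. Cropping every image identically is the right way to handle it. Just calculate any percentage of stained area from the cropped leaf, keep the originals, and note in the methods how much you excluded from the cut end. You can carry on as you are.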